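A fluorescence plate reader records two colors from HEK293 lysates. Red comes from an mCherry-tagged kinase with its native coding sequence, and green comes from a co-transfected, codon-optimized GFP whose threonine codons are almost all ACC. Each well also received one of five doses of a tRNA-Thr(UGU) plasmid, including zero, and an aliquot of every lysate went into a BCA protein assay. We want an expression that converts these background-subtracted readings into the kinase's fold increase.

Let L be total protein, e delivery efficiency, and f and g the target's and reporter's fold responses. Red is proportional to L × e × f, and green to L × e × g. Red/green, relative to zero dose, therefore equals f/g.

Codon assignments suggest g = 1, but scarce tRNA-Thr(UGU) raises even optimized GFP in HEK293 cells, so the ratio understates f.

Instead, calculate f = (red/L at each dose)/(red/L at zero), averaging independent transfections to even out e. Obtain g likewise from green. For other tRNAs or cells, g may be 1, but it must be measured.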